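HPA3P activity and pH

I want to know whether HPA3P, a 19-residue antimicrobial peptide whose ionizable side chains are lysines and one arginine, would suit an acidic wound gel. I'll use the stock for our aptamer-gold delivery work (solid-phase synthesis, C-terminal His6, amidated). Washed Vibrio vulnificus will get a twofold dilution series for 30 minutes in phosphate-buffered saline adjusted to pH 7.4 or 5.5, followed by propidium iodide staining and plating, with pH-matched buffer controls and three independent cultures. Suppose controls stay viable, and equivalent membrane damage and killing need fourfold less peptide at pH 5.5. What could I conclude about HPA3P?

Lysine and arginine are essentially fully charged at both pH values, so untagged HPA3P would gain less than one charge on acidification, at its N-terminus. Your stock also has six histidines, each with a pKa of roughly 6–6.5. They are mostly neutral at pH 7.4 and mostly protonated at 5.5, adding roughly four or five positive charges. That could readily strengthen binding to anionic bacterial membranes enough to give a fourfold shift. The tag's effect does not cancel between conditions, because it changes with the very variable you are testing.

Acid might also sensitize the bacteria, but viable buffer controls show only that pH alone does not kill them, and neither staining nor plating separates these explanations.

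You could conclude that HPA3P-His6 is more potent at pH 5.5, but not that HPA3P itself is. Repeat the series with untagged, amidated peptide beside the tagged stock at both pH values before choosing either for the gel.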